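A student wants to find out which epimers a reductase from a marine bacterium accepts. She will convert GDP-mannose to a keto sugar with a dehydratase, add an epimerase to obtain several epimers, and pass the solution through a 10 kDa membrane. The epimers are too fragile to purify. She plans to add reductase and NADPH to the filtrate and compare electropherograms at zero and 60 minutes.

All her candidate substrates share one tube that once held an enzyme able to interconvert them.

**Why can't she count the peaks that fall?**

Consuming one epimer can lower the others even after ultrafiltration, so one substrate can look like three. This is known for one *Campylobacter jejuni* epimerase and one filtration protocol, and she should check for it in her system. Residual epimerase is the likely cause, though it is untested. Spontaneous change or activity in the reductase preparation remains possible.

**What should she do?**

Above all, she should follow products, starting within 5 minutes. Several peaks falling as one product rises suggests interconversion, as does product forming after its apparent substrate has gone.

She should compare products and cofactor turnover with a no-reductase control, since products can hide under starting peaks, and track free GDP for degradation.

Next comes a reaction never given epimerase: 0.1 mM GDP-mannose, 0.27 µM dehydratase, 2.6 µM reductase and 7.5 mM NADPH/NADP+ mix, at 37 °C for 15 to 90 minutes. Products unique to the full mixture implicate the other epimers without saying which. She should identify configurations where possible and make a subset with a more selective epimerase, incubating briefly because other epimers can appear within hours. These steps are workable, though not proven better than alternatives.

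**Would a clean carryover test let her rely on depletion?**

No. The test is to add fresh starting isomer to the filtrate and to an epimerase-free mock filtrate, without reductase, and follow replicates for the full assay time. A clear rise in epimers only in the real filtrate means epimerase remains, so she should try another removal method and retest. Similar rises suggest spontaneous change. No rise can still miss slight carryover, and says nothing about the reductase preparation. She should name only substrates tied to products, and otherwise report that the mixture yields product.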